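# One copy of Cry-GAL80 leaves DvPdf-GAL4 active in PDF-positive s-LNvs

When restricting a GAL4 driver in Drosophila clock neurons, it is natural to expect Cry-GAL80 to subtract every CRY-expressing cell. That includes the PDF-positive small ventrolateral neurons (s-LNvs), which are generally regarded as CRY-positive. With DvPdf-GAL4 and one copy of Cry-GAL80, these neurons keep expressing the reporter.

In DvPdf-GAL4/+; Cry-GAL80/UAS-mCD8::GFP brains stained for GFP, the PDF-positive s-LNvs and their dorsal projections remain visible. Two evening cells per hemisphere lose GFP as expected, along with their projections: the PDF-negative fifth s-LNv and the driver's single CRY-positive dorsolateral neuron (LNd). The roughly three CRY-negative LNds appear to keep expression, although this is less certain.

The cause of the escape isn't established. The driver may make more GAL4 in the PDF-positive s-LNvs than one GAL80 copy can inhibit, or this Cry-GAL80 insertion may be nearly silent there. These neurons do respond to GAL80: Pdf-GAL80 removes the same driver's GFP from PDF neurons, just as its promoter predicts.

Don't assume that other drivers, insertions or copy numbers give either the same escape or complete subtraction.

Image your exact genotype and copy number beside the driver without GAL80, co-staining for PDF and using identical, non-saturating settings. Score projections as well as cell bodies, since the evening-cell branches that disappear run next to the s-LNv dorsal projection that persists. Visible, antibody-amplified GFP does not show that expression is undiminished or that an effector such as dTrpA1 or PDFR reaches working levels.

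If the PDF-positive s-LNvs must be excluded, first try adding Pdf-GAL80, which works on this driver by itself, and image the combined genotype. Rely on a second Cry-GAL80 copy only if it clears the signal.

Before attributing a DvPdf-GAL4 effect lost with Cry-GAL80 to the two CRY-positive evening cells, rule out partial repression in PDF neurons by running the same manipulation with Pdf-GAL80 instead. An effect that survives Pdf-GAL80 but disappears with Cry-GAL80 points to those evening cells.

When an effect survives one copy of Cry-GAL80 with DvPdf-GAL4, do not assign it to CRY-negative neurons on that evidence alone. Count the PDF-positive s-LNvs as still targeted until you have shown that expression in them is gone.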